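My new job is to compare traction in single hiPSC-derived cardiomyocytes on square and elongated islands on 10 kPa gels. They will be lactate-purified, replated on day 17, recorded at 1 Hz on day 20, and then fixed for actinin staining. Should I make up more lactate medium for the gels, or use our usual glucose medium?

A condition that makes cells thrive at first can let them down later, so I should think about timing. Returning these cells to glucose can boost size and force on day 20, but hasten weakening and death afterwards, particularly on stiff gels. Lactate, with no recovery step, can keep them going to day 40. Reports conflict, and for a study that long I would check both media in our line.

But the reversal needs those later weeks, and my cells will be in fixative before they begin. For one measurement on day 20, glucose is adequate. I will replate both shapes in our usual medium and record as scheduled.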